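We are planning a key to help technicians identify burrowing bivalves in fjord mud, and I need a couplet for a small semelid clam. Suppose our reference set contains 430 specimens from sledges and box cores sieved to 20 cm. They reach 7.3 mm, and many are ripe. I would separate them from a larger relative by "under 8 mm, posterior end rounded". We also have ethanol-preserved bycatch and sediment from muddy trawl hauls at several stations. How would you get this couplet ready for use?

Test it against the trawl material first, because both of your characters could depend on which sizes you have collected. In deep-sea thyasirids from soft trench sediment, cores and sledges can produce hundreds of small shells while missing larger ones with another outline. That gives no grounds to assume your fjord clam has a large form, but the risk deserves a cheap check in a similar burrower. Adding specimens from the same gear would not expose a shared bias, and bivalves can go on growing once ripe.

1. Use the deck logs to pick hauls that dug deeply and landed abundant sediment, and sort those. This matters most. Such hauls can recover large thyasirids, although the evidence for their advantage is thin even there.
2. Lay out the largest shells from each gear. Include those identified as the larger relative, since that is where your couplet would send a big individual.
3. If you find candidates, try comparing their prodissoconchs or DNA with those of both species.
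4. Measure a series of confirmed specimens to 0.1 mm. Describe small and large shells separately, noting whether the posterior end stays rounded.
5. In the notes to the key, give the gear and sieved depth, and keep the size of ripe specimens apart from the greatest size seen.

Should none of the hauls be suitable, try processing the mud below 20 cm separately in your next few routine cores. Large clams there would be a reason to make that standard. Their absence would not exclude rare or patchily distributed ones.

Keep the couplet if deep, large-volume hauls from several stations give many specimens with the same limit and outline. Rewrite it if larger individuals prove to be your species. If you cannot make the check, book no extra boat time, and issue the key with the note "Shell to 7.3 mm in the material examined; full-grown size and form remain unconfirmed."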